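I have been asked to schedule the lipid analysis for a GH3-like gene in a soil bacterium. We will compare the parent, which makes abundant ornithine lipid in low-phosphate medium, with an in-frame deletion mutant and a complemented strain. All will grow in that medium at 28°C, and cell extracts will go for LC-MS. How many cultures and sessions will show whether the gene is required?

Polar effects come to mind first, but the in-frame deletion and complemented strain address those.

I am reading enzyme function from living cells, which can mislead when a host cannot supply the reaction. A GH3-like enzyme moved into E. coli can look inactive, probably from a shortage of free fatty acid. For that job I would begin with lysate, ATP, magnesium, ornithine and detergent-dispersed acids, palmitate included.

But there is no foreign host here, and no substrate for me to guess. The parent makes plenty of lipid in this very medium, so the pathway's supplies are adequate.

I will grow three independent cultures per strain, harvest at matched density and analyse all nine in one session. If the gene is required, the lipid should vanish in the mutant and return on complementation.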